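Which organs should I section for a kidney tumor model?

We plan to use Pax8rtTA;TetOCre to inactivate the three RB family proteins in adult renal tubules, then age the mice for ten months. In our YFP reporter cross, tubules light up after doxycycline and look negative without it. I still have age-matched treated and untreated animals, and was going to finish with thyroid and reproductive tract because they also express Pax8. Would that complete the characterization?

Take the thymus from your untreated animals. With this transgene combination, thymic epithelium can recombine in the absence of doxycycline while the intended organ looks perfectly controlled. Aiming at kidney does not change that, and a survey guided by Pax8 alone would miss it.

Pick organs by asking where your mutation could cause disease too. Excision is permanent, and thymic epithelial cells lacking RB family function release E2F, raise Foxn1 and multiply. The thymus can fatally restrict breathing in around two months, far short of your endpoint.

Section thymi from both groups and co-stain for EpCAM. Report cells positive for both YFP and EpCAM as a share of all EpCAM-positive cells, so that thymocytes do not bury the result. The leak has not been widely documented, which makes measuring it in your stock worthwhile.

A labeled thymus of normal size is no reassurance, since YFP does not drive growth. Follow a few mice of the tumor genotype, on and off drug, for the planned duration. Monitor respiration, and compare thymic weight and histology with Cre-negative siblings. Overgrowth calls for another driver or an earlier endpoint, and a smaller dose will not help.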